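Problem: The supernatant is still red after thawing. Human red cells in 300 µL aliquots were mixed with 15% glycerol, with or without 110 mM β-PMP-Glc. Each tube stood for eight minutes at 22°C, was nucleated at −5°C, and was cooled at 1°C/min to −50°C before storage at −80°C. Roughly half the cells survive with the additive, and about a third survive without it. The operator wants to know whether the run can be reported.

Most people would first check the arithmetic and then compare the treated tubes with their controls, and that is the right response here.

Such a comparison can misrepresent β-PMP-Glc when cells meet it only on ice or are frozen straight after mixing. Under those conditions it can drag survival 10–20 points beneath the control, and a half-strength dose can be harmful too. These tubes had the full dose for eight minutes at room temperature, within the useful window of 5–10 minutes. There is no incubation fault to correct.

Confirm each percentage using 100 × [1 − (1 − H) × S/T], where H is hematocrit as a fraction, S is supernatant hemoglobin and T is total hemoglobin. Subtract the matched control and report the gain with its spread across replicates, alongside the usual methemoglobin check. Expect to lose about half the cells even when this formulation works, which accounts for the color. State the handling conditions, and confine the conclusion to small aliquots before glycerol removal.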